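Adding copies of a target gene to mask known resistance mutations can fail when the drug kills by activating a multisubunit protein. Acyldepsipeptide antibiotics act this way on the protease ClpP. In Bacillus subtilis expressing two extra, inducible copies of clpP, resistant colonies still arise at roughly the single-copy frequency, about one per million cells plated, and have only one copy mutated. Multiplying per-copy mutation frequencies therefore greatly underestimates how many colonies will carry mutations in the known target. The copies are also unequal: the drug induces the native copy, which then far outproduces both added copies combined.

The likely reason masking fails is that defective subunits trap normal ones in inactive complexes. One assembly-defective ClpP variant does this in purified mixtures, capturing almost all the normal protein when in twofold excess. Whether a minority of mutant subunits is enough isn't established, so undetected changes elsewhere could contribute in clones mutated in a weakly expressed copy.

1. Check masking before scaling up. Plate independent cultures of the parent and the induced extra-copy strain side by side, using the same drug at the same multiple of each strain's minimal inhibitory concentration (MIC). Similar numbers of resistant colonies per viable cell mean that masking has failed.

2. Judge dosage by expression during drug exposure. A workable way is to compare target protein levels with and without inducer and drug. Without drug, the added clpP copies look well expressed, and they even make cells more susceptible, yet they supply only a minor share of ClpP during exposure. This measurement reveals the imbalance, but whether correcting it restores masking isn't established.

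3. Do not read intermediate resistance as evidence of a second target. In this system, native-copy mutants are highly resistant, while added-copy mutants have much lower MICs that still far exceed the parent's. Sequence every copy and its promoter in isolates from each resistance class before looking elsewhere in the genome.

This behaviour is known for ClpP in one engineered B. subtilis strain, where the frequency is approximate enough to hide a severalfold drop. Its reach to other species, other multisubunit proteins or drugs that inhibit their targets isn't established. Extra copies remain reasonable when resistance mutations are recessive and the remaining copies supply enough protein during exposure to keep cells susceptible. For a drug that activates a multisubunit protein, plan by default for the single-copy resistance frequency, and treat each colony as a mutant of the known target until sequencing shows otherwise.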